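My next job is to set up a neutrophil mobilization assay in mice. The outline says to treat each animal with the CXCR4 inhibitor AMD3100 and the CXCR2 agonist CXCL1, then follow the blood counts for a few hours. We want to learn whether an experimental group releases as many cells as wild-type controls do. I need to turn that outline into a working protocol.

I notice that the outline puts both drugs into the same mouse without saying when. Most people would read that as an instruction to inject them together, and doing so kills mice quickly. Being wild type doesn't protect them. When AMD3100 goes in first and CXCL1 follows after a pause, the animals seem fine, which is reason enough for me to specify the pause.

Before that, I should ask whether we need the combination at all. CXCL1 on its own lifts wild-type neutrophils some eightfold, and pretreating with AMD3100 nearly doubles the result. If all we want is cells in the blood, a lone intravenous dose of KRH3955 at 2.5 mg/kg would also do, although I can't claim any advantage for it in safety or effect.

Assuming we want both, my draft will read: "Inject AMD3100 intraperitoneally at 5 mg/kg. Wait 20 minutes. Inject CXCL1 intravenously at 40 µg/kg. Do not combine these injections." A different gap or order might be just as good, but I only need one that works.

Then I have to check it here, since what one lab sees with this pair is not always what another sees. The deaths are a finding in marrow-reconstituted C57BL/6 animals, and I shouldn't take either schedule to be harmless in ours. I'll start with a few mice on the delayed pair, a few on each drug singly and a few on vehicle, using the routes in my draft. I'll watch them the whole time under our approved humane endpoints, and take neutrophil counts at baseline and at each of the first three hours.

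If there is distress, or no gain over both single drugs, I'll rework the doses or try KRH3955 on the same small scale. If the mice are well and the gain is there, the 20-minute version becomes our protocol.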